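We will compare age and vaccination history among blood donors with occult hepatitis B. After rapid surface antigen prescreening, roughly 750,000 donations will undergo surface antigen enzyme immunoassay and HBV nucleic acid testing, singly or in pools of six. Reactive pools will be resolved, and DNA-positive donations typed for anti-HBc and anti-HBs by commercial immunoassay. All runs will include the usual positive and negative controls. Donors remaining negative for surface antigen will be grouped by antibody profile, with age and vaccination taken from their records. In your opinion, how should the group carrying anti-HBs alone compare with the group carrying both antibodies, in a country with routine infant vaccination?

The two profiles usually reflect different histories. Anti-HBc with anti-HBs marks natural infection that has been controlled, often decades ago. Vaccine contains only surface antigen, so a vaccinated person with a limited breakthrough infection can have DNA and anti-HBs without anti-HBc.

Could the assays manufacture that second group? They were developed on human serum and plasma, and rely on ordinary antibody responses to conserved antigens. Your donors are largely immunocompetent adults supplying exactly that material, and antibody testing is not diluted by the DNA pooling. Occasional weak anti-HBc will be missed, and borderline anti-HBs may be false, but these errors would have to account for much of the group to erase the contrast. That is unlikely, and misclassified older carriers would mainly narrow it.

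False DNA reactivity deserves a thought in so large a screen, because uninfected vaccinees also carry anti-HBs alone. Pool resolution helps, and repeating weak positives from the plasma bag would secure individual diagnoses.

I expect the anti-HBs-only donors to be younger and more often vaccinated, concentrated in cohorts born since infant vaccination began, provided those cohorts are old enough to donate. Donors with both antibodies should be older and mostly unvaccinated. Follow-up would distinguish transient breakthrough from persistent occult infection.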